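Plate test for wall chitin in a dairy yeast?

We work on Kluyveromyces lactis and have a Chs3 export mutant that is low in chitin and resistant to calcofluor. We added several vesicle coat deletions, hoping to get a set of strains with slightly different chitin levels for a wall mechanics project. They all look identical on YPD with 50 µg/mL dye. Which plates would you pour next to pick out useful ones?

What stands out is that you are seeking small chitin gains among coat mutants. YPD can mask such gains, and at 100 µg/mL those mutations may cause sensitivity unrelated to chitin content. Try synthetic complete at your present 50 µg/mL, first buffering it to pH 7.0 with 70 mM potassium phosphate so the dye does not precipitate. Compare serial dilutions with the parent, including plates without dye. This advice comes from limited Saccharomyces work and may not transfer, so pilot the dose and check a few sensitive and resistant strains by direct chitin measurement.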